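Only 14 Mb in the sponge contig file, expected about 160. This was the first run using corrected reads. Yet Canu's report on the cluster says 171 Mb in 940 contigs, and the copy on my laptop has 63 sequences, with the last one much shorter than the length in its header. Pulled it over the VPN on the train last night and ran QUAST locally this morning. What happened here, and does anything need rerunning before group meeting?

Your laptop copy is almost certainly truncated, most likely because the VPN dropped during the transfer. A last sequence shorter than its header states means the file stops partway through a record, so QUAST saw only the first 63 of 940 contigs. Canu doesn't need rerunning, just the download and QUAST.

On the cluster, run grep -c '^>' on the contigs FASTA to confirm 940 sequences. Fetch it again with rsync -P on a stable connection, and compare md5sum at both ends. QUAST should take only minutes without a reference. If the connection is still poor, run it on the cluster and copy just the report. In the unlikely event that the cluster file is also short, check your disk quota and the end of Canu's log.

For group meeting, you can quote Canu's 171 Mb in 940 contigs. That is about 7% above your estimate, which is reasonable for a sponge, where retained haplotypes and symbiont contigs are common and can be sorted out afterwards.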